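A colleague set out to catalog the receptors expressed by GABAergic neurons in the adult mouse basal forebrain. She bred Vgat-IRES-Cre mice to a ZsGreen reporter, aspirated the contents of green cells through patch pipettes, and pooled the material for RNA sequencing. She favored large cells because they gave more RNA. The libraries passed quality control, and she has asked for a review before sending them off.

These pools may contain substantial cholinergic RNA. ZsGreen stays on after even brief Cre expression early in life, and this cross can label a majority of basal forebrain cholinergic neurons. Those neurons tend to be large, so her selection could enrich for them. Library quality checks would reveal none of this.

She should hold the sequencing and stain littermate sections for ChAT, since labs report differing labeling patterns and her colony needs its own check. If overlap is appreciable, she should collect again using virus, which reports only Cre activity after injection.

For that, she should give eight-week-old Vgat-IRES-Cre mice about 30 nl of AAV10-hSyn-DIO-mCherry and patch red cells away from the track after four weeks. Vgat in situ hybridization should confirm their identity, and Cre-negative controls should be essentially blank.

A companion cholinergic catalog would probably need no surgery. ChAT-Cre crosses generally match adult virus in this area, with specificity close to complete. Either label should be accepted only when at least 95% of fluorescent cells stain for ChAT.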